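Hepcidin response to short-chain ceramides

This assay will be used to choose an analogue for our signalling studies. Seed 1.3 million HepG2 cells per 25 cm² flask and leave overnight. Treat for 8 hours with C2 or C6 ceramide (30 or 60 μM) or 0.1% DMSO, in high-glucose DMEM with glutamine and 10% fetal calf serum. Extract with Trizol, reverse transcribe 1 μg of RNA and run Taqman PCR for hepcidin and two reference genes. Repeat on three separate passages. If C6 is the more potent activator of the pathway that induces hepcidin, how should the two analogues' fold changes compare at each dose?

I start with what relative qPCR assumes: living cells, intact RNA and stable reference genes. Ceramides can undermine all three, and sensitive cells in serum-free medium can die quickly at these doses. But these are fairly resistant hepatoma cells, at a healthy density, in 10% serum, for only eight hours. To reverse the ranking, C6 would have to disable much of the culture within that time. I expect some stress at 60 μM, but widespread death is more likely with longer exposure. Detachment, poor RNA yield or drifting reference Ct values would reveal it.

Comparing nominal doses also assumes that both compounds reach the cells, as freely soluble drugs would. C6 is more hydrophobic and will bind more to serum albumin, but that same property favours its entry into cell membranes, and the binding is reversible. Both analogues are cell-permeable in serum, so I doubt this will overturn a substantial potency advantage, although the ranking will apply to this medium.

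Finally, I wonder about saturation, because greater potency needn't mean a higher maximum. If C6 nears the plateau first, C2 could close the gap at the upper dose, which is why having the lower dose helps.

I expect C6 to give the larger hepcidin fold change over DMSO at both 30 and 60 μM, with the gap possibly narrowing at 60 μM. I would weight the 30 μM comparison most heavily, and C6 at 30 μM matching or exceeding C2 at 60 μM would be a convincing reason to choose it.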